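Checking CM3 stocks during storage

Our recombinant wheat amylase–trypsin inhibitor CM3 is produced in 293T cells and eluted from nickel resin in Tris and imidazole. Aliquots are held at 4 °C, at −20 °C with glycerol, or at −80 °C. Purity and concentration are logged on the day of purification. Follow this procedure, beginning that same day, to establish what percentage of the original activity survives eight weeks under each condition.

A quick amylase or trypsin test could declare every stock dead when it never had either activity. Both can be absent from fresh human-cell CM3, and from 0.19, CM1 and CM3 produced in Pichia. The reason is unsettled, although missing tetramer partners, tags, glycosylation or folding may contribute.

1. Assay α-glucosidase inhibition, the best-supported readout for this subunit and host. The evidence is slim and may not extend to other ATIs, so these starting conditions need validating.
2. Exchange samples into 100 mM phosphate, pH 6.8, and remeasure protein. Tris, imidazole, glycerol and sugars can interfere with the enzyme.
3. Dilute yeast α-glucosidase to about 0.1 U/mL in that buffer. Adjust it until rates are linear, so slopes are comparable.
4. Combine 50 µL of enzyme with 50 µL of each CM3 dilution. Allow 10–15 minutes at 37 °C for binding.
5. Start with 50 µL of 1 mM p-nitrophenyl-α-D-glucopyranoside and record absorbance at 405 nm for 20 minutes. Stay near or below Km, because excess substrate can hide competitive inhibition.
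6. Subtract no-enzyme slopes to remove background, then calculate I = 1 − (CM3 rate / matched buffer rate).
7. Before storing anything, require dose-dependent inhibition from fresh CM3, inhibition from acarbose and none from a mock purification. This establishes your baseline and dose range. If fresh CM3 fails, try another α-glucosidase source before calling it damaged.
8. Repeat at eight weeks and report 100 × IC50(fresh) / IC50(stored). If inhibition never reaches 50%, report 100 × I(stored) / I(fresh) at one dose in the roughly proportional range, where saturation will not conceal losses.
9. Examine folding separately, for example by circular dichroism, because absent amylase or trypsin inhibition does not prove misfolding. The enzyme result also does not measure IgE binding or innate immune activity.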